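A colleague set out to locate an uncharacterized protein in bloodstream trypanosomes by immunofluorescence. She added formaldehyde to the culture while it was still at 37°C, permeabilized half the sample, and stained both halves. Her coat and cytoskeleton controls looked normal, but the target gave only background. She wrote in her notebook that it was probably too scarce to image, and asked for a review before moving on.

Scarcity is not yet established. Warm fixation can hide proteins under the VSG coat, probably by linking coat molecules over them. Detergent leaves those links intact, and both her controls would stain regardless.

She should chill fresh cells first with five volumes of ice-cold buffer containing glucose, wash them at 4°C, and then give them 10 minutes in 3% paraformaldehyde at 0°C. Few proteins have been examined this way, so she should image warm-fixed cells alongside at matching settings. Staining that appears only after cold fixation, even without detergent, would suggest coat shielding.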